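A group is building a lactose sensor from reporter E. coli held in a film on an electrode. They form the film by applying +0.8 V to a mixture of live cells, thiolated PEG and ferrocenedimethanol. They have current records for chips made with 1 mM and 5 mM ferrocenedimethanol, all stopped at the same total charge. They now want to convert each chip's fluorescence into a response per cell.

The denominator is trapped cell number, so consider what produces it. Charge, Q = ∫I dt, counts mediator oxidations. Each oxidized molecule can drive crosslinking or, probably, be reduced by a cell and return to be counted again. Qualitatively, then:

crosslinking rate ∝ oxidant supply rate − competing consumption rate.

Below roughly 2 mM, this difference appears small, so time multiplies charge while adding little gel. Equal charge therefore cannot justify equal denominators. Remake the 1 mM chips at 5 mM, count cells in confocal stacks of rinsed films, and divide each chip's signal by its own cell number.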